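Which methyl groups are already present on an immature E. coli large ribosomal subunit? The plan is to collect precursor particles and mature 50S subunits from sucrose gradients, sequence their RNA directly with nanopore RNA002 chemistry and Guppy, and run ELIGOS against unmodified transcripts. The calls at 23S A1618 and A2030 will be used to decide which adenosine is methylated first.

The usual approach reads an uncalled site as not yet methylated, which can invent an order of events. In at least one wild-type strain, this pipeline calls A2030 but misses A1618, although both are methylated. Labs differ on this, so test your mature wild-type subunits first. Downsample each replicate to the precursor's depth at the site, at least 20 reads, and analyse it separately. Only a site called every time, with no neighbour explaining the signal, can count as possibly unmethylated in precursors. Confirm those by SELECT qPCR, and leave undetermined sites off the timeline.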